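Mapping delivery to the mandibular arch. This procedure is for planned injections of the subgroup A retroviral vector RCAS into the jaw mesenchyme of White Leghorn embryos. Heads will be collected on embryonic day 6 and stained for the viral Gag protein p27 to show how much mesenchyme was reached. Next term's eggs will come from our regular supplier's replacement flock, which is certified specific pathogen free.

The replacement flock matters, because head mesenchyme from some certified White Leghorn flocks stains for p27 without injection, mimicking infection.

1. Collect about eight uninjected day 6 embryos, since flockmates can differ.
2. Stain every fifth 10 μm jaw section to catch small patches. Include infected and secondary-only controls to verify the stain.
3. If all eight are blank and the controls work, use p27 for recurring patterns.
4. If any stains, choose a flock that passes, or use anti-RSV A antiserum (1:5000) once it labels infected tissue and spares the uninjected patches.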